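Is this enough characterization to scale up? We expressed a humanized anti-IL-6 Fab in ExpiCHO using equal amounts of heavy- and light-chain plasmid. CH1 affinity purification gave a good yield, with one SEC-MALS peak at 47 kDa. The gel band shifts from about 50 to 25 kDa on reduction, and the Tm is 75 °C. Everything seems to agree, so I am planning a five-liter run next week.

Run non-reduced intact LC-MS first, and look for three species: Fd–light, Fd–Fd and light–light, where Fd is VH-CH1. Calculate each from its two chains, less 2 Da per disulfide, with allowance for modifications.

The reason is that certain humanized heavy chains self-pair, slip past BiP quality control and are secreted despite co-transfected light chain. The resulting Fd homodimer resembles Fab in CH1 capture, size, gel behavior and melting temperature. Your four results would agree even if much of the protein were dimer, which you should not expect to bind IL-6. Depending on sequence, it can be negligible or a large share.

If you see Fd–Fd, measure the calibrated molar Fd:light ratio, R, on resolved reduced chains. For a mixture of just these two products, (R−1)/(R+1) is the dimer fraction. A heavy-chain-only transfection can supply a reference standard, although it cannot quantify this batch.

Then try a small culture with a fivefold excess of light-chain plasmid. That is not guaranteed to work, so confirm intact mass and binding before committing five liters.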